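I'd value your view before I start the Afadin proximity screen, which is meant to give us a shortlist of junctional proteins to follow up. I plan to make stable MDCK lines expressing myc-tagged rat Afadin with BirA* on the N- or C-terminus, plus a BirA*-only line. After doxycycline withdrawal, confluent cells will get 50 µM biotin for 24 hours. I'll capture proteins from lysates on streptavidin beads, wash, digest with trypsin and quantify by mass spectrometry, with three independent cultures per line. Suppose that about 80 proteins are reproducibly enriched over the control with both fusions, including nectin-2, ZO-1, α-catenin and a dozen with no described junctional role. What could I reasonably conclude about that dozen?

If I imagine the dozen proving irrelevant despite clean controls, I first suspect that the ligase displaced Afadin from junctions, which the BirA*-only line would not reveal. But both fusions would have to mislocalise to the same wrong neighbours while still enriching nectin-2, ZO-1 and α-catenin. Those are the proteins I would expect around correctly placed Afadin, so wholesale displacement seems unlikely. Myc and streptavidin staining alongside ZO-1 would check it easily.

A subtler route is that most of the fusion reaches junctions while some labels proteins elsewhere. Over 24 hours, a cytoplasmic or nuclear pool could contribute, and the lysate retains no record of location. Free BirA* accounts for much of the general background, though it cannot match everything that concentrates near Afadin. I could believe this explains a few of the dozen. For it to explain most, that pool would need to be substantial, and I would expect an obvious cluster of proteins from another compartment in your list. For a shortlist, a few such entries are tolerable.

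I would conclude that the dozen are credible candidate neighbours of Afadin, probably including new junction-associated proteins, and that they deserve follow-up. Enrichment suggests that they came within very roughly 10 nm of the ligase during labelling, without establishing direct binding or a junctional function. I would go ahead, rank them by enrichment with both fusions, and check their localisation in confluent parental cells before testing the best by depletion.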